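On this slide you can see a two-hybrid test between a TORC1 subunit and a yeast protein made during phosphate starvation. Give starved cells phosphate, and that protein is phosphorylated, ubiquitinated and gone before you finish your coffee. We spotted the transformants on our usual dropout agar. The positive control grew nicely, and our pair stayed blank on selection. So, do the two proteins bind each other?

A two-hybrid signal needs both proteins to survive in growing cells. Our agar contains phosphate, so we have probably been destroying our prey. You might try rapamycin, but shut down TORC1 and you lose your colonies. Go after the proteasome instead. Pour plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS to get the drug inside, plus a set without the drug. After three days at 30°C, ask whether the pair beats the negative control. Evidence for this recipe is slim, so check on a blot that the prey actually rises.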